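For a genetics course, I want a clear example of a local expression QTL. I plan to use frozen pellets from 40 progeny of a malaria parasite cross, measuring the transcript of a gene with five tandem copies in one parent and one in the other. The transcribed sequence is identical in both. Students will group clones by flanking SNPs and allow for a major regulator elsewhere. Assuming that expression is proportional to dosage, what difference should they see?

Biased detection of one parent's transcript would ordinarily be the first concern, but identical sequences rule that out. The less obvious assumption is that inheriting a stretch of chromosome means inheriting its original number of repeats. Tandem arrays can change length within a single cross, even when their location is beyond doubt, and the surrounding SNPs keep no record of it. Whenever copies are lost, groups defined by those SNPs differ less than the parents do.

Your students should therefore see a fivefold difference only if the array has been passed on faithfully, which cannot be known in advance. The fraction of the effect retained, f, is the difference in mean copies between the offspring groups divided by the difference between the parents. If the groups averaged three copies and one, f would be one half, and you would need about four times as many progeny for the same power. The class might find a weak peak, or none, and wrongly decide that the extra copies are largely silent.

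Before writing the answer sheet, extract DNA as well as RNA from all 40 pellets and count copies by quantitative PCR against a single-copy gene. Have the students plot those counts by flanking haplotype and calculate f. They should then fit expression = a + b × copies + c × genotype + d × copies × genotype, where genotype is the allele at the major regulator. Ask them to report the slope per copy, with its confidence interval, for each of the two alleles.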